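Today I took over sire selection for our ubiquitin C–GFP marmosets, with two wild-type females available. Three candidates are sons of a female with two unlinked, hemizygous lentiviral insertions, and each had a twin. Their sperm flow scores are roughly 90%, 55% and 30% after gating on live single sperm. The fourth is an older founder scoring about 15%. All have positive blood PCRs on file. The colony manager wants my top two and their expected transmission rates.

I should confirm carriage by PCR on sperm and blood-depleted fibroblasts before naming anyone. Twins exchange blood stem cells before birth, so the blood results may belong to siblings. A carrier's wild-type twin can also have substantial sperm fluorescence without detectable transgene in his sperm DNA. The evidence for that is slim and gives me no cutoff. Besides, the scores mostly show how far one peak has slid past a gate, so I cannot rank by them.

First, I will pull the birth records and mark everyone with a transgenic or untested littermate as unconfirmed.

Second, I will establish skin fibroblasts, freeze them, thaw them and reculture for a minimum of five days. Then I will amplify GFP along with a host gene.

Third, I will treat cells from females with male littermates identically. If SRY persists, brother-derived cells remain and I cannot yet trust the depletion.

Fourth, I will test each candidate's sperm DNA against known positives and negatives. This result and the fibroblast result decide the shortlist, and I want both positive. If both are negative, I expect no transmission, although germline chimerism is not strictly ruled out. Faint or mismatched results mean repeating with purified sperm, because immune cells in semen could supply the template.

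Fifth, I can make predictions, once I know how many insertions each confirmed son inherited. Using 1 − 0.5^n, one gives 50% and two give 75% of offspring with at least one copy. The founder may be mosaic, so only test breeding will give his rate. His low score does not disqualify him.

Sixth, I will check those predictions by genotyping the infants with the same fibroblast treatment, since they will share blood too.

Finally, I will assess expression separately in the tissue we study. This construct can be silenced, so dark fibroblasts do not overturn a positive PCR, and bright sperm do not promise expression elsewhere.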